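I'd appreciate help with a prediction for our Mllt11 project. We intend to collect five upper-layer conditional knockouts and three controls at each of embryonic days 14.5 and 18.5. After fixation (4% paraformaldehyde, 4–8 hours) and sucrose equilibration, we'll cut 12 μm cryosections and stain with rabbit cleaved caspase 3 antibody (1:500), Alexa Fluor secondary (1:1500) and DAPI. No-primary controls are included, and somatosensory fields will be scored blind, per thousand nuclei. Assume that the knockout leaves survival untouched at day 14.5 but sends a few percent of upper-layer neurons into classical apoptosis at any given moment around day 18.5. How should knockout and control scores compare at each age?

Classical apoptosis runs through cleavage of caspase 3, so the dying neurons you describe will contain the antigen. Could the antibody miss them and make the knockout look normal? That would take a nearly complete staining failure, because both genotypes are processed alike and a partial loss of sensitivity would lower both counts while preserving the contrast. A few hours in paraformaldehyde followed by cryosectioning is routine preparation for this marker, and your dilutions are ordinary, so there is no reason to expect such a failure. Normal developmental cell death also supplies occasional positive cells, whose condensed nuclei will be recognisable with DAPI.

The expected effect is large relative to background. Normal embryonic cortex has few positive cells at any moment, roughly a few per thousand nuclei or fewer. A few percent of upper-layer neurons means roughly 20 to 40 per thousand of those neurons. Fields spanning the whole cortical wall would dilute that to perhaps 5 to 15 extra per thousand nuclei. With several fields averaged per embryo, five knockouts and three controls should be enough to reveal it.

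At day 14.5, knockout and control scores should therefore be low and about equal. At day 18.5, knockouts should score clearly higher, probably by severalfold or more, with the extra positive cells concentrated among the upper-layer neurons.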